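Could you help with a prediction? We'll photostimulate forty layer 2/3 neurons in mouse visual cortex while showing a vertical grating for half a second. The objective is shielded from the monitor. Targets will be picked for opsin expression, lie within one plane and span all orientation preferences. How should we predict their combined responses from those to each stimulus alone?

Your shielding deals with the usual concern, monitor light reaching the detector.

However, your grating will drive only some targets, so any single correction would merge groups that may behave differently. Merging shrinks an effect limited to one group, and can erase opposing effects. Thalamic neurons firing at two opposite phases of a stimulation cycle can look unresponsive once those phases are averaged. Your average could suggest mild suppression everywhere, making you underpredict vertical-preferring cells and overpredict the remainder.

In barrel cortex, photostimulated neurons well driven by whisker input reach about the sum of their separate responses, while untuned and oppositely tuned ones miss it by about 0.1 ΔF/F. For visual cortex, that's only a suspicion. Classify your cells on separate trials, then interleave light, grating, combined and blank trials. For each class, subtract the combined response from the sum, and discount only classes that show a deficit.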